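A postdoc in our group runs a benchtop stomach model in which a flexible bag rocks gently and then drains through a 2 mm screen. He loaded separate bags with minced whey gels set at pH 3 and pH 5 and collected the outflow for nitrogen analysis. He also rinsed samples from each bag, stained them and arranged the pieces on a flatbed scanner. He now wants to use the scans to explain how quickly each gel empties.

Most people would start by plotting emptying against the scanned particle diameter. However, rinsing and arranging the pieces removes any clumps, and the screen stops clumps whole. Sticky pH 3 mince can hold together under mild agitation while equally fine pH 5 mince drains freely. These scans would then overpredict emptying, as would scans of undigested fragments.

The essential change is to capture the bag contents before anyone disturbs them. He should proceed as follows.

1. Record the starting mince both as it is and after dispersal.
2. Run two bags per gel and time point, one to image and one to drain.
3. Slide the contents of the first into a wide, clear dish and image them immediately in their own liquid, without water, stain or brushing. Tilt the dish to learn which pieces are joined.
4. Outline each joined mass once, with watershed splitting off. Use d = 2√(area/π) to find the percentage of total area in objects over 2 mm.
5. Dilute and separate the same sample, then image it again. Divide the first area-weighted median diameter by the second. Values above one, beyond replicate variation, suggest clumping, and a nonsticky gel indicates the contribution of mere overlap.
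6. Drain the other bag and photograph the screen before washing it. Use a small, fixed rinse, and check whether further rinsing releases more. Retained lumps that disperse into pieces under 2 mm implicate clumping.
7. Weigh aliquots promptly to limit evaporation, and express passage as 100 × blank-corrected outflow nitrogen / initial gel nitrogen.

He should also track free amino groups, because late emptying could reflect clump separation rather than proteolysis, and pH, because the pH 5 gel can raise it and slow pepsin.

Stronger mixing may remove the retention altogether. The evidence for clumping is limited and this imaging sequence is unproven, so a pilot with his own bags should come first.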